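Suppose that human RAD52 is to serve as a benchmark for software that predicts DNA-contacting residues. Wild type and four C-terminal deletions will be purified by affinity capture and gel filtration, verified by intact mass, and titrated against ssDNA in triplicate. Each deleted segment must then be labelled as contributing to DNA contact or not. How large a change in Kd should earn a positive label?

Any cutoff assumes that the same kind of particle is being measured in every tube. Where a protein has alternative assemblies, its apparent affinity is a blend of theirs, and residues that govern assembly can pass for residues that touch the ligand.

Here the alternatives are open and closed rings, which have identical subunit masses and may stay together through gel filtration. The closed form can bind about tenfold more weakly, and C-terminal deletions can make it more abundant. For independent forms and trace DNA, 1/Kd(apparent) ≈ f/Kd(open) + (1−f)/Kd(closed), where f is the open fraction. On this rough estimate, if wild type is about two-thirds open, redistribution alone could weaken binding up to about seven- or eightfold. A twofold or threefold cutoff could therefore put false positives into the benchmark.

The threshold should wait until the samples are matched. Since not every laboratory finds both forms, examine all five preparations by high-resolution cation exchange at pH 7.0, using 0.2–0.6 M NaCl, and assign the peaks by electron microscopy. Where both occur, record the open fraction as a separate property and collect the earlier, open peak. Titrate matching forms, set the cutoff from their replicate scatter, and test any segment that exceeds it for direct DNA binding before labelling it positive.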